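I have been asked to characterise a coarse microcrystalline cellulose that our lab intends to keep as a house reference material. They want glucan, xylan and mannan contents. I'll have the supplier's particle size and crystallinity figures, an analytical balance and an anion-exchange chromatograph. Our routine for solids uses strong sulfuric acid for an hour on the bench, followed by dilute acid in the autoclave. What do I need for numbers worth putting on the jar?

Above all, I must see whether the powder dissolves and whether its sugars add up to what I weighed. Undissolved cellulose makes glucan read low, yet sugars normalised to 100% would still look respectable. Emcocel HD90 leaves residue after a one-hour swell, while Avicel PH-101 hydrolyses almost completely. The evidence is from a single batch and the cause is unsettled. Neither coarseness nor crystallinity is an established predictor, so the supplier's figures won't decide this for me.

First, I'll weigh about 5 mg of dried powder in triplicate, and do the same with Avicel. Each tube gets 50 µL of 72% sulfuric acid. I'll wet the powder fully and leave it for an hour at room temperature, mixing occasionally.

Next, I'll carefully add 1.45 mL of water and autoclave at 121 °C for an hour. I'll centrifuge, note any pellet, and analyse the supernatant.

Then I'll calculate recovery as (0.90 × hexose mass + 0.88 × pentose mass) ÷ dry mass. It should be close to one. Replicates can scatter by several per cent, so a small gap alone proves nothing. Before attributing a larger gap to undissolved cellulose, I need to exclude moisture, lignin, extractives and sugar degradation.

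If the powder resists, I'll ball-mill a fresh portion and repeat with a four-hour swell at room temperature. I'll make both changes, because nobody knows how much each contributes. With Emcocel they recover considerably more glucose, though about 6–7% of the mass stays unaccounted for. Higher glucose in my tubes would show that the routine was insufficient, and lower xylose or mannose would signal degradation.

If there is no pellet and recovery matches Avicel's within scatter, the one-hour values go on the jar. Otherwise, I'll use the milled, four-hour values, provided glucose rises and the other sugars hold, and write the remaining shortfall beside them.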